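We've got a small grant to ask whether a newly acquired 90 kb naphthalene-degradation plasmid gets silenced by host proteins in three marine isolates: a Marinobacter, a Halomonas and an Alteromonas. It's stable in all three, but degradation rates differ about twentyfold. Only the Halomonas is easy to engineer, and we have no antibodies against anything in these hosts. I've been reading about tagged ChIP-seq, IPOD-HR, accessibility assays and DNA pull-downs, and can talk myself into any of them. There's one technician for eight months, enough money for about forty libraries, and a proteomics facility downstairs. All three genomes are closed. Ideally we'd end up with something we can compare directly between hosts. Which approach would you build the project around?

I'd build it around IPOD-HR with matched RNA-seq. It needs no engineering or prior guess at the silencer, and the shared plasmid gives you identical coordinates in every host.

1. Use the first two months to check the premise. Measure catabolic transcripts by RT-qPCR with and without inducer, and plasmid copy number by qPCR. If slow degraders make as much transcript per copy as the fast one, silencing is unlikely, and I'd turn to dosage, uptake and metabolism.
2. Meanwhile, pilot crosslinking and rifampicin treatment in each host, starting near 150 µg/mL rifampicin for ten minutes, then 1% formaldehyde for five. Avoid Tris-buffered medium, which consumes formaldehyde. Polymerase subtraction needs one antibody, so test a commercial, broadly cross-reactive anti-RpoB by ChIP-qPCR in all three.
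3. In months three to five, run three replicates per host, each with interphase, input, polymerase ChIP and RNA-seq libraries. That makes 36, leaving four spare. Use one inducing medium and a matched growth phase, and take the RNA before adding rifampicin.
4. Call both positive and negative domains, because some silencer-DNA complexes are depleted from the interphase. The sign could differ between your hosts, so check how each one's silent, AT-rich chromosomal islands score, and require negative domains to be present before polymerase subtraction. Compare where domains form on the plasmid and how they rank against each host's chromosome, since raw scores won't transfer between species. A domain of either sign with low transcription, specifically in the slow degraders, would support silencing.
5. Spend the remaining months on DNA pull-downs and mass spectrometry, using a fragment from a candidate domain and a control with background signal with each host's lysate. Test the best candidate by deletion or expression in Halomonas, since occupancy alone won't prove cause.

Tagged ChIP-seq becomes the better choice if Halomonas is the poor degrader and has an obvious candidate, so search the genomes and plasmid for H-NS and MvaT-like proteins now. Pull-downs should lead if the defect narrows to one promoter. I'd skip accessibility assays, which are harder to interpret in bacteria. If the antibody fails in any host, use interphase over input in all three, exclude active genes using RNA-seq, and spend the nine freed libraries on uninduced RNA-seq.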